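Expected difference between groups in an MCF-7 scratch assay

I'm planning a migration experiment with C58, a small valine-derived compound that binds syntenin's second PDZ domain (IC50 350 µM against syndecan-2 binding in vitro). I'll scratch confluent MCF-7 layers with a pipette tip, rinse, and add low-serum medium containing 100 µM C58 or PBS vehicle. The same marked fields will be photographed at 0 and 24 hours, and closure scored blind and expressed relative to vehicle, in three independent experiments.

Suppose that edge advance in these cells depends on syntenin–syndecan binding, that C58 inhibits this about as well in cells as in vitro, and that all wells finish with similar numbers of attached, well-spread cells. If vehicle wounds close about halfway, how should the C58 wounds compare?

Consider a cell at the fresh wound edge. It is torn from its neighbours, rinsed, and then bathed in C58 for 24 hours. A small compound should reach it early relative to the slow advance of an MCF-7 sheet, and there is no washout in which it could recover before you photograph it.

The main concern is how much inhibition it feels. With simple one-site behaviour and your assumed cellular potency, 100 µM blocks roughly 100/(100 + 350), or 22%, of binding. The cell keeps most of its syntenin–syndecan contacts, so it should keep crawling, somewhat more slowly. Spare binding capacity could soften the effect, but nothing here suggests enough to erase it.

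The cell could also lag because it is sick or dividing less. However, low serum limits division, and similar numbers of attached, well-spread cells make either explanation unlikely. The vehicle wounds are still half open, so treated cells cannot hide a delay by catching up after the controls have closed.

I would expect the C58 wounds to close modestly less than vehicle and remain wider at 24 hours. If speed roughly tracks binding, that means about 40% closure against 50%, or around 0.8 relative to vehicle, reasonably read as slower migration.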